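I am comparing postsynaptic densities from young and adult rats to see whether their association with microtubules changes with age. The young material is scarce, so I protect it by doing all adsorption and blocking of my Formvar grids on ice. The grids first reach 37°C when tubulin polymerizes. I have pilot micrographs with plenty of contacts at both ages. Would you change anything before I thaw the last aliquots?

Yes. After cold blocking, block both age groups again at 37°C for 15 minutes in 10% goat serum, with 1:100 protease inhibitors to protect your material. Rinse, then add tubulin. Film blocked only on ice can be sticky once warm, so your pilot contacts may partly reflect microtubules adhering to Formvar. Simply warming in buffer would cover none of the sticky sites. The evidence is largely qualitative, so before spending those aliquots, confirm that sample-free grids treated this way stay nearly bare while unblocked ones collect microtubules.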